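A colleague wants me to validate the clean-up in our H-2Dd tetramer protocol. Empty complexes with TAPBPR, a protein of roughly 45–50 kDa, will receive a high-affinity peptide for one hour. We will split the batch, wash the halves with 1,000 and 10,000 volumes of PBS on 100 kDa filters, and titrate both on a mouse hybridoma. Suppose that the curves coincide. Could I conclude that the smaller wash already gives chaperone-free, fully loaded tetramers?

The first thing anyone would ask is whether free TAPBPR can cross the membrane, but at about half the cut-off it should wash through.

What bothers me is using a plateau in washing as evidence of purity. Extra washing tests only for contaminant that is loose. If some is still bound to the product because an earlier replacement never finished, both washes can leave the same amount, and two equally impure samples will agree beautifully.

The earlier replacement here is peptide driving off TAPBPR. The chaperone holds the groove wide and makes peptide binding about a hundred times weaker, and both halves will have had the same short hour. Matching curves would show that more PBS achieves nothing. If I read them as proof of complete loading, I would build a weak reagent into our standard protocol.

In fact, I should expect both halves to be contaminated. Empty H-2Dd/TAPBPR loads slowly even with an excellent peptide, and exhaustive washing at one hour leaves the chaperone on the tetramers. They need some 2.5 times the concentration for half-maximal staining, though the exact penalty may vary with the peptide.

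The variable to change is time. I'll add an arm with tenfold molar excess peptide over monomer, left overnight at 4 °C, then blocked with biotin and washed with 1,000 volumes. On SDS-PAGE, the no-peptide control and the one-hour samples should show TAPBPR, and the overnight sample should have lost it. If it hasn't, I'll load for longer. The missing band will be our criterion for passing a batch.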